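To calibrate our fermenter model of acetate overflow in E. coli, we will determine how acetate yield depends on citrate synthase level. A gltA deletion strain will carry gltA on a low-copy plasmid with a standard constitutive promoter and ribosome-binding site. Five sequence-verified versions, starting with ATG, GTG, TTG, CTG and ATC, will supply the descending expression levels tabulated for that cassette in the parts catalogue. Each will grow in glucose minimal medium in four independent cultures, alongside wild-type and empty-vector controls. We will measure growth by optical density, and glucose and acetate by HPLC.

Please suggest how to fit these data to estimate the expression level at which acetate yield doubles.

The fit depends on whether each culture really has the expression level assigned to it. Catalogue rankings may roughly transfer, but start codon strength depends on the downstream sequence, and a constitutive cassette's output shifts with growth rate. The tabulated numbers are therefore an uncertain axis.

A larger risk lies at the weak end. In glucose minimal medium, citrate synthase supplies the carbon skeleton for glutamate, so your empty-vector strain should not grow, and the CTG and ATC versions may grow very poorly. That makes plasmid loss a minor concern, since cells losing it stop multiplying. However, it strongly rewards any cell that makes more enzyme, and each of your alternative codons is one substitution from ATG. Revertants, or promoter and copy-number mutants, could overtake a slow culture during preculture or a long incubation. You would then record nearly normal acetate yield at supposedly minimal expression. I cannot say how often this would happen, but long lags followed by fast growth, or disagreement among replicates, would suggest it. Initial sequence verification would not protect you.

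Carbon also matters to the calculation. Cells can consume acetate once glucose runs out, so a common endpoint could understate yield in the faster strains. Yield is best taken as the slope of acetate formed against glucose consumed during exponential growth.

I would supplement precultures with glutamate to relax selection, washing before inoculation, and assay citrate synthase activity in each culture during the yield measurement. Fit individual yields against log activity relative to wild type, using a simple decreasing curve and omitting cultures that do not grow. Read off where yield reaches twice the wild-type value, bootstrapping cultures within strains for an interval. If the crossing falls in a wide gap between constructs, report that bracket, and if it is never reached, report a bound.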